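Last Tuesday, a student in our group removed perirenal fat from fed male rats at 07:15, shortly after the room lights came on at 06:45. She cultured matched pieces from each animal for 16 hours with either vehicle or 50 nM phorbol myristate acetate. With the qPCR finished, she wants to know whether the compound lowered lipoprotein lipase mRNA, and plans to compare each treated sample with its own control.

She can proceed as planned. Collecting near lights-on is a concern when the stimulus is angiotensin II, whose inhibitory signal needs phospholipase C β4, an enzyme that is low at that hour. Her stimulus was phorbol myristate acetate, which activates protein kinase C downstream of that enzyme, so this concern does not apply.

She should compute ΔCt as target minus reference Ct, then ΔΔCt as treated minus vehicle ΔCt for each rat. She can test those values against zero and report the fold change as 2^(−mean ΔΔCt), with its confidence interval.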